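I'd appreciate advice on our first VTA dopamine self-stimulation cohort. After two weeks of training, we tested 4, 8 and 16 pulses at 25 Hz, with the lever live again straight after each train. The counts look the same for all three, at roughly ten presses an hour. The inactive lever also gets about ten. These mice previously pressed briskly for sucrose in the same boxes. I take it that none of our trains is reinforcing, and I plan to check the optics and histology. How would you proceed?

Your reading is right, and I would do those checks. Matching counts can mislead when mice are pressing as fast as they can for every train. In that case, immediate re-arming conceals real differences, and a lockout near 1 s can expose them. Your mice press about once every six minutes and treat both levers alike. They are nowhere near a speed limit, so leave the schedule as it is and find out why the stimulation is not supporting responding.

1. Press the active lever by hand and confirm that it triggers the laser. Check the lever assignment, pulse count, pulse width and frequency.
2. Measure light power through the patch cord and a spare implant, using a meter set to the right wavelength. Turn the rotary joint while measuring, and clean or replace any connection that loses light.
3. Confirm the animals' genotypes, the identity of the virus and its storage history. Check that enough time has passed for expression.
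4. If you find a delivery fault, repair it and retrain with your longest train, rewarding every available press. Look for active presses rising well above inactive presses over successive sessions.
5. If delivery is sound, examine the tissue. Look for opsin expression in tyrosine hydroxylase-positive VTA neurons, and confirm that the fiber tips sit just above them. Correct the injection or implant coordinates before preparing more animals.
6. Return to the pulse-number comparison once the mice self-stimulate at stable rates.

For now, report that these trains produced no detectable reinforcement under your conditions. The data do not tell you how they would rank in a working preparation. Labs get mixed results on how schedules affect this behavior, so once your mice are responding, check their rates against their own fastest pressing before interpreting any further ties.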